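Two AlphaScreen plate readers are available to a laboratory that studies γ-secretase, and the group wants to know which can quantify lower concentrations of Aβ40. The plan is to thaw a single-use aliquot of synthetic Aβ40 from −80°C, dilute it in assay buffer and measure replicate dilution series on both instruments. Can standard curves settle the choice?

Start with what produces a count. Aβ brings donor and acceptor beads together, and the reader records the resulting light. Within the linear range, the signal is S = b + mC + e, where b is background, m is the response per unit concentration, C is the Aβ concentration and e is random error.

Inverting this gives the estimate C = (S − b)/m. Applying it to an unknown assumes that the unknown behaves like the standards. That assumption deserves testing in γ-secretase reactions fed frozen C99, which in one solubilized-membrane assay reportedly scatter and dilute disproportionately at low substrate. There, one would use fresh C99 or check real reactions first.

Here the wells receive only synthetic peptide in buffer. There is no C99 and no cleavage reaction, and the standards are themselves the material being measured. The comparison therefore reduces to slope and noise. A signal standard deviation s corresponds to a concentration uncertainty of s/m, which leads to the usual procedure.

1. Thaw the aliquot just before use and prepare one twofold series, from about 20 nM to below 0.25 nM, plus buffer blanks.
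2. Dispense replicates into two identical plates, one per reader, because reading can reduce a well's later signal.
3. Use the same bead mixture, incubation time and temperature, and protect both plates from light.
4. Fit b and m over each instrument's linear region.
5. Estimate each quantification limit as 10s/m, using the standard deviation of the blanks, and confirm that standards near that limit read back accurately and precisely.
6. Repeat on other days with new aliquots to see whether the ranking holds.

Dividing by m matters because an instrument that doubles both signal and noise gains nothing. The group should run its ordinary standard curves and choose the reader with the consistently lower quantification limit.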